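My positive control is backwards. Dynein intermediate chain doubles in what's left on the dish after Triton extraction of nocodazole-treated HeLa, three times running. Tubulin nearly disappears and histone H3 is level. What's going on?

My best bet is that dynein has moved to the nuclear envelope. Nocodazole can drive it there, and nuclei stay on the dish after Triton. Little dynein stays on microtubules through extraction anyway, so that gain can easily outweigh the loss. Your tubulin shows the drug worked, and level H3 argues against unequal loading.

If your treatment lasts several hours or overnight, also suspect mitotic arrest. Nocodazole leaves kinetochores unattached, and they load heavily with dynein that resists Triton. Less likely is dynein retained on cargo or trapped in vimentin, which collapses around the nucleus when microtubules go.

To tell these apart, extract treated and untreated coverslips and stain for dynein intermediate chain, vimentin and DNA. A sharp nuclear rim means envelope recruitment. Paired dots on condensed chromosomes point to kinetochores, while signal in perinuclear vimentin coils suggests trapping. A look at the dishes for rounded cells gives you an earlier clue.

For arrest, cut treatment to 10 µM nocodazole for 30 to 60 minutes and shake off mitotic cells from both dishes. For trapping, try a larger extraction volume and an extra warm wash. Neither is likely to remove an envelope pool.

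Whichever it is, drop dynein as your positive control and use MAP4, which binds microtubules directly and is abundant in HeLa. You may be able to reprobe the membranes you already have.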